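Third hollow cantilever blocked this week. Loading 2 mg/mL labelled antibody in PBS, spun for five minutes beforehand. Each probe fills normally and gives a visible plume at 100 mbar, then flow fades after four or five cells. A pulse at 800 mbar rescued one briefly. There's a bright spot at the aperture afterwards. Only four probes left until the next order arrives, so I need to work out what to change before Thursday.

My best bet is cell debris sticking to the aperture and trapping antibody, since flow starts well and fades with use. Antibody aggregates come next, because a five minute spin leaves small ones behind. Either gives a bright spot, so with four probes left I'd tackle both.

Against debris, plasma clean and coat the probe, using Sigmacote vapour for injection tips or 0.1 to 0.5 mg/mL PLL-g-PEG inside and out. Keep about 20 mbar on between cells, shorten the dwell, and work on rinsed cells in filtered, serum-free medium.

Against aggregates, dilute to 0.5 mg/mL, pass through a low-binding 0.1 µm filter, and spin at 16,000 g or more for 30 minutes at 4 °C. Load only the top half.

Before touching a cell, dispense into medium for as long as five injections normally take. Fading flow implicates the antibody, so try a fresh conjugate with only two or three dyes per molecule. If it fades only after cell contact, rinse the tip and give a clearing pulse away from the cells after every injection.

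Try recovering the blocked probes too. Soak the tips in fresh, warm 1% Tergazyme for 15 to 30 minutes, pulse, and rinse thoroughly in water. Any that reopen can run the test, saving your new ones for Thursday.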